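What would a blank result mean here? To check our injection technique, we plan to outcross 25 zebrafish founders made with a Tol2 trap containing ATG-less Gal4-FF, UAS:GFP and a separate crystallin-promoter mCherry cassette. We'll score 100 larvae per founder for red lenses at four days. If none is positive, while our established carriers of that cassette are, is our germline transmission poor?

Best answer: This resembles a setup known for false negatives, in which a faint-acting protein is produced only as a low-level fusion and probably falls short of detection. Gal4-FF traps can fail to give any green lines, so Gal4-VP16 is the default for finding trapped genes.

But that failure requires the readout to pass through Gal4. Your lens marker has its own promoter and lights up whether or not a gene is trapped, so activator strength doesn't enter into it. Read a blank in the normal way: transmission is poor, below about 3/25, or 12% of founders. Check the transposase mRNA and your injection timing.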